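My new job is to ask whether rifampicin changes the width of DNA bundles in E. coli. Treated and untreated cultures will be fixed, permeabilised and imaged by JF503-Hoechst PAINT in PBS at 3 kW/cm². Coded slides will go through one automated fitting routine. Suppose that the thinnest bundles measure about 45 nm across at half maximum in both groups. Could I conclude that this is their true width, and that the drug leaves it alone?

Bias in choosing bundles is the obvious objection, but coded slides and automated fitting take care of it.

I am more troubled that both groups would be measured near the limit of the method, in a medium chosen simply because the method runs in it. That limit depends on photons, and a dye's photon output can depend on its solution even when its blinking doesn't. The dye's local environment is probably responsible. Objects narrower than the blur all look much alike.

In PBS this probe localises to about 18 nm. Multiplying by 2.35, even an infinitely thin line would appear about 42 nm wide. My 45 nm would thus be mostly blur, and I could report both an inflated width and a false absence of change.

I can lower that floor. Although JF503-Hoechst needs no switching buffer, it is brighter in 100 mM Tris, 100 mM MEA (cysteamine) and 10 mM NaCl, reaching about 12 nm, or a line width near 28 nm. I might have shunned a thiol in case it chopped up the binding events, but their durations stay similar. I'll prepare the mixture fresh, titrate it to pH 8.0 with the MEA already added, and use it for both groups. I'll estimate nearest-neighbour precision before merging localisations, and treat any width still close to the new floor as an upper bound.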